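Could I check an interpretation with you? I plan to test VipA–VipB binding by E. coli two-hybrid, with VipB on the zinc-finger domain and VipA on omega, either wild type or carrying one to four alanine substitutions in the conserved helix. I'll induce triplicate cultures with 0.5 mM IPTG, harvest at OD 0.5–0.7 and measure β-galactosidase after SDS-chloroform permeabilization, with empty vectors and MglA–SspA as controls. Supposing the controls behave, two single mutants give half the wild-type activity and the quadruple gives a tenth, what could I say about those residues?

Your readout responds to how often VipA–omega recruits RNA polymerase to the promoter where VipB is tethered. That depends on affinity, but also on how much folded fusion protein is present. If those residues had nothing to do with binding, you could still see reduced activity if the substitutions caused VipA to be degraded. Neither the empty vectors nor MglA–SspA would reveal that.

How much loss would it take? Even if the signal were proportional to abundance, each single mutant would have to halve the protein level and the quadruple remove about 90%. With 0.5 mM IPTG driving strong expression, the response may be partly saturated, in which case the losses would have to be greater. Alanine generally preserves helices, and a short helix that docks onto a partner is a natural place for substitutions to remove binding contacts. Degradation is possible, particularly for the quadruple, but it is the less likely explanation for the whole pattern.

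The other question is whether the remaining signal represents binding at all. The promoter has basal activity, so a tenth of wild type could be close to what you would get with no interaction. Your empty vectors settle that: if the quadruple matches them, report no detectable interaction rather than 10% residual binding.

I would say that the two residues each contribute to the VipA–VipB interaction, and that the combined substitutions largely or completely disrupt it, supporting the conserved helix as a binding determinant. Save pellets from the assayed cultures and blot for the VipA fusion, since comparable levels would let you exclude the abundance explanation. I would stop short of saying that these side chains touch VipB directly, because they could instead position the helix, and half the activity does not necessarily mean half the affinity.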